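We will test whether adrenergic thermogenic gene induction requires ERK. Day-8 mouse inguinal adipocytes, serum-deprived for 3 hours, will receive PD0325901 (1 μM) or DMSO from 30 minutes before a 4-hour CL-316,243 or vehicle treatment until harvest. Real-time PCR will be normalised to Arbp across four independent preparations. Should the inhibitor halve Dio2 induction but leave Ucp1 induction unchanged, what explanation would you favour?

If you wrongly concluded that Ucp1 is ERK-independent, the step your PCR controls would have missed is incomplete MEK inhibition, with residual ERK activity sufficient for Ucp1 but not Dio2. That would require substantial escape from the drug. PD0325901 works in cells at low nanomolar to tens of nanomolar concentrations, so 1 μM is a large excess, even allowing for some partitioning into lipid droplets. There is no serum to bind it, 30 minutes allows existing phospho-ERK to decay, and it remains present throughout. Feedback is unlikely to overcome that within four hours. A phospho-ERK blot early after stimulation and at harvest would document the block.

General transcriptional suppression or a shift in Arbp could also lower apparent Dio2 induction, but either should affect Ucp1 too, so neither fits well.

I would favour a real difference in how the two genes are regulated. Under these conditions, MEK–ERK activity supports about half of the Dio2 response but is dispensable for acute Ucp1 induction, which can proceed through cAMP, PKA, CREB and p38 signalling. Provided the inhibitor has not simply raised basal Dio2, your result would indicate a partial, gene-selective contribution of ERK to the thermogenic response.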